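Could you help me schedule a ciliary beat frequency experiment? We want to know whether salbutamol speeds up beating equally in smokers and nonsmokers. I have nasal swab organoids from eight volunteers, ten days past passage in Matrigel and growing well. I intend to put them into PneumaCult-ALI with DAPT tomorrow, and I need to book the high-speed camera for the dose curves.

Allow four extra days. Nasal organoids mostly grow solid, probably leaving inward-facing cilia no room, so switching tomorrow could leave little to film.

First open their lumens in Advanced DMEM/F-12 with only 1% each of HEPES, GlutaMAX and penicillin/streptomycin, refreshed on day 2. On day 4, start complete PneumaCult-ALI plus 10 µM DAPT, feeding every other day. Book the camera for 6–10 days after that switch.

The evidence is qualitative and labs' results differ, so confirm that lumens enlarge and compare beating against a directly switched well.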